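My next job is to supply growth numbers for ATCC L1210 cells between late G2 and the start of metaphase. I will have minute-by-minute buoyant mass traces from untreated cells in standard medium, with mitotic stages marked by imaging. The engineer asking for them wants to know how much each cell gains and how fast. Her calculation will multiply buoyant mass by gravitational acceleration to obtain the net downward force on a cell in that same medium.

This cell stock and this interval make me think of mitotic swelling. Accumulation peaks around prophase, about 15% above its late G2 peak, and swelling contributes to that rise. It causes trouble when someone reads the slope as protein synthesis, because the inhibitor EIPA removes the extra gain without changing translation. For a claim about biosynthesis, I would need inhibited traces and a separate translation assay.

But her calculation uses buoyant mass itself. Whatever adds to it adds to the downward force, whether it is protein or anything else. The untreated trace is therefore the right measurement, and blocking swelling would remove part of the gain she needs. I can use the ordinary analysis.

1. I will calibrate the sensor with beads of known size and density, and record the medium's density and temperature so that she can match the conditions.

2. I will inspect each trace and exclude those disturbed by debris or a second cell. A steep stretch around prophase is expected and stays in.

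3. I will align the traces on mitotic entry from the images, then mark a fixed starting time in late G2 and the start of metaphase for each cell.

4. I will estimate buoyant mass at both boundaries from short local fits, so that one noisy reading cannot set the answer. The gain is the final value minus the initial value.

5. I will obtain rates from short sliding fits along the trace, keeping the window narrow enough to preserve the prophase peak.

6. I will summarise the gains and rates across cells, including their spread, and retain the individual curves for her calculation of force as buoyant mass times g.

I will send her the untreated results, labelled as total buoyant mass gained, with nothing subtracted.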